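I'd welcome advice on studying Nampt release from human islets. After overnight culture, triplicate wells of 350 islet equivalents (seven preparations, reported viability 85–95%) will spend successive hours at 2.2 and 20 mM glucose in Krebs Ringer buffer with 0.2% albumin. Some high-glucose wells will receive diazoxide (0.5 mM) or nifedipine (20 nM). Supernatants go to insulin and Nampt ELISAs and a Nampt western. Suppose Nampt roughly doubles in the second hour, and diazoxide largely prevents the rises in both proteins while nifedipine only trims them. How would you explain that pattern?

Let's start with Nampt inside the islet, where it is an abundant intracellular enzyme. It can reach the buffer by regulated release or through broken membranes. With 5–15% of cells nonviable, we should expect some background leakage. Could extra death at high glucose double it? Only a small fraction of cells might need to rupture, but one hour at 20 mM is not normally lethal to human islets, and leakage from already damaged cells should be steady or decline between hours. Diazoxide-treated wells also experience the same glucose, handling and elapsed time, yet barely rise. We would need rapid death that depends on electrical activity, which is much less likely than secretion.

Once outside, Nampt could stick to plastic, be degraded or remain within vesicles. The albumin limits adsorption, and buffer and collection time are matched, so these losses should affect the absolute amount more than the ratio. At detection, the ELISA reports immunoreactive protein, and a western band near 52–55 kDa would support its identity, although nearby albumin may distort that band. Neither tells us its enzymatic activity.

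Now we can follow the stimulus. Glucose raises ATP, closes ATP-sensitive potassium channels and depolarises beta cells, admitting calcium. Diazoxide holds those channels open and so suppresses the whole downstream response. Nifedipine acts on L-type calcium channels, and 20 nM gives only partial block, especially with albumin binding some drug. Human beta cells also use P/Q-type channels. Insulin is our internal check: since it too is only trimmed, the remaining Nampt release needs no calcium-independent explanation.

We would read the pattern as glucose-stimulated, depolarisation-dependent Nampt release, probably involving calcium entry and most likely from beta cells. The drugs differ because diazoxide largely shuts off the trigger while this nifedipine dose only weakens it. Parallel release does not establish that Nampt shares insulin's granules.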